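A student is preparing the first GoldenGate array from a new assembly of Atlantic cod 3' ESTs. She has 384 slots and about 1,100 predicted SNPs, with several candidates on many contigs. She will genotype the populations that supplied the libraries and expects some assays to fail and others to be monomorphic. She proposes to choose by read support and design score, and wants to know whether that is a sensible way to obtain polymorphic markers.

Question 1. When would a contig's assay record affect the choice of cod SNPs?

Answer. It matters on a follow-up array, when choosing another unconfirmed SNP from a contig that has already been tried. Contigs with a monomorphic result then yield a marker from about a third of assays and go last. Those with a failed assay yield one from about half and rank alongside untried contigs.

Question 2. Does that give her a reason to alter her proposal?

Answer. No. This is the first array, so every contig is untried. Expecting some failures and monomorphic calls doesn't tell her which contigs will produce them, and there are no earlier results to sort by. Read support and design score are the right evidence to use.

Question 3. What should she order?

Answer. She should retain candidates with at least four reads and a minor allele frequency above 25%, and allow about two assays per marker. She should then order the best 384 by read support and design score, as she proposed.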